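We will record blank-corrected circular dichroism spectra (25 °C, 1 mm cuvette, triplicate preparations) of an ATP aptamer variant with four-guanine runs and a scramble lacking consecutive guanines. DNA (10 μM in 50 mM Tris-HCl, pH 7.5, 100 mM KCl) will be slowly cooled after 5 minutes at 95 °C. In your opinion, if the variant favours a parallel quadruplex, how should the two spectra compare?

Circular dichroism distinguishes these folds through the geometry of base stacking, and slow cooling in 100 mM KCl suits quadruplex formation. For an aptamer of roughly 30 nucleotides, 10 µM in a 1 mm cell gives an absorbance of about 0.3 at 260 nm, which is adequate. Tris and chloride interfere mainly below about 210 nm, clear of the diagnostic bands.

One possible concern is that the scramble, being equally rich in guanine, might give a similar spectrum. It would need a substantial population of stacked quartets or another strongly ordered purine structure to do so. Without consecutive guanines, a stable quadruplex is unlikely, and ordinary hairpins or single-strand stacking should give weaker bands. The variant's four-guanine runs could also associate between strands, but parallel intermolecular quadruplexes give essentially the same signature. This limits claims about strand number without changing the comparison.

If the variant favours a parallel quadruplex, it should show a strong positive band at about 260 to 265 nm and a negative band near 240 to 245 nm, with little signal at 290 to 295 nm. The scramble should show a weaker, broader positive band around 270 to 280 nm and a trough near 245 to 250 nm, typical of unfolded or partly paired DNA. The clearest distinction will be the variant's taller positive peak at a shorter wavelength, since the troughs may overlap.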